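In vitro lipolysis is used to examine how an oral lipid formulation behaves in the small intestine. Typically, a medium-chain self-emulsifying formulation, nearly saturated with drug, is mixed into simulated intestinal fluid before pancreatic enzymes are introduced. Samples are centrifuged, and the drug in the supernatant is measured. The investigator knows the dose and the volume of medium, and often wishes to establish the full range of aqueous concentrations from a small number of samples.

The most useful pair of samples is usually only minutes apart: one immediately before the enzyme goes in, and one about 5 minutes later.

The first tends to be the maximum because "aqueous" means whatever remains in the supernatant. A benchtop centrifuge does not remove fine emulsion droplets or the drug they carry. The second tends to be the minimum because early digestion can transfer much of the drug to a temporary dense oil and to precipitate. Recovery follows, and it is sometimes so extensive that the final sample gives hardly any sign of the fall.

To measure the range, work as follows.

1. Where material allows, map the curve at the planned drug load and lipase activity. Include dispersion and digestion times of 5, 10, 15, 30 and 60 minutes, with an earlier time when the precise minimum is important.
2. Withdraw the upper sample as dispersion ends.
3. Withdraw the lower sample at the mapped minimum, using 5 minutes by default, and stop lipolysis at once with an inhibitor.
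4. Separate all samples alike, for instance at 9,800 g for 15 minutes at 37 °C. Leave behind both the pellet and the oil resting on it.
5. Measure an uncentrifuged aliquot and express the result as 100 × aqueous concentration / total concentration, allowing for enzyme and titrant dilution. Compare unequal loadings in concentration units.
6. Verify that the upper value approaches the total and the lower falls well short. Otherwise, re-examine the curve.

Composition can change this behaviour. Lipophilic salts at about 10% by weight or above may oil out during dispersion and later precipitate. A vehicle with 60% surfactant and 30% lipid may produce no dense oil and little decline. The evidence is confined to one acid and its salts, so other drugs, long-chain lipids and fed media need their own time course. Neither extreme necessarily reflects free drug or membrane flux.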